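An intervention that is prolonged or repeated often achieves less than it did when new. In the marine microbe Schizochytrium, an inserted gene-silencing construct loses effectiveness as the culture ages, possibly because nothing amplifies its signal. The construct is still there, so only measuring its target reveals the loss.

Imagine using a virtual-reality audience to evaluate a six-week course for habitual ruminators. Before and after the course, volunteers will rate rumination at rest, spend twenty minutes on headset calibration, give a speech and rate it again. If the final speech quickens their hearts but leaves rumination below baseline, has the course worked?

The design assumes that a stimulus keeps its potency, although its effect can fade while other signs of it persist. A racing heart, like the retained construct, shows only that the intervention is present. The course could get credit for mere familiarity.

For virtual audiences, that remains a suspicion. With the live Trier Social Stress Test, repetition at this interval can cut reliable increases over early rest from about 40% of high ruminators to 2%, while pulse and distress still rise. A third may finish reliably lower, but scores can fall before the speech. Pilot both virtual sessions without the course, add a rumination rating immediately before the speech task, and test each visit against both baselines before saying that the response has gone or reversed.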